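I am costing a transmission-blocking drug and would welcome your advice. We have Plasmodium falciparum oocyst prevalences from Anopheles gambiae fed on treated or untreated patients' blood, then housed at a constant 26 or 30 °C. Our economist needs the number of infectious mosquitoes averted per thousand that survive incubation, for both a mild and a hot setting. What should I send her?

Most people would multiply the drop in oocyst prevalence by a thousand. That works at 26 °C, where nearly all established infections reach the glands. At 30 °C, only about one in seven does, so you would credit the drug with stopping infections that heat would have ended anyway.

Send her 1,000 × (untreated − treated oocyst prevalence) × C, with conversion C near 1 and 0.14 respectively, and include the uncertainty in each term. The hot estimate is provisional, so check it in both arms by dividing plateau gland prevalence by oocyst prevalence.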